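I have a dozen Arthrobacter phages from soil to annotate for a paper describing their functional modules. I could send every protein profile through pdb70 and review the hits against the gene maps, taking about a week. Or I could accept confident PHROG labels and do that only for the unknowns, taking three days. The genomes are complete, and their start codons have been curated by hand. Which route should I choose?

Faulty gene calls would normally worry me first, but the hand curation has dealt with those as well as we can.

The routes differ in whether an existing answer ever meets independent evidence. A check applied only to blanks can fill gaps, but cannot catch a confident mistake. And confidence in a family match says nothing about whether the family was properly named.

On the short route, any wrong PHROG name would go straight into my module diagrams, and its recurrence in related phages would look like confirmation. I have no idea how often that happens, or whether it does in these phages.

It probably does in Kuttervirus, where phrog_800 carries the September 2021 label "terminase small subunit". That gives the genome a surplus small subunit, remote from the terminase pair, amid nucleotide metabolism genes and matching deoxynucleoside kinase structures. The short route would never find that match.

I'll take the week. I'll list duplicated roles, inspect coverage for structural hits above 80% probability and below 1e-3, and overrule a label when structure and neighbours support the same alternative. For each change I'll record the evidence and confirm that another gene fills any essential role I've removed.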